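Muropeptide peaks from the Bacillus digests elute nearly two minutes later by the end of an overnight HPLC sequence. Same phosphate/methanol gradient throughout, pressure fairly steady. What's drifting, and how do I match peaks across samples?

My best bet is that the mobile phase is getting weaker as methanol evaporates, with column temperature a close second. Muropeptides on a shallow gradient are very sensitive to both.

1. Methanol loss from a loosely covered or continuously sparged B bottle gives progressively later peaks with little pressure change. Make fresh buffer, use a cap with an inlet valve, and minimise sparging.

2. Overnight cooling increases retention, especially without an oven. It should also raise pressure, by roughly 2% per degree, so check the actual trace. Hold the column at your method's temperature, commonly 50 to 55°C, and preheat the incoming solvent.

3. Slow equilibration or changing pH is likelier if the drift levels off or some peaks move differently from their neighbours. Run two conditioning gradients, allow 10 to 15 column volumes between injections, and set the buffer pH before adding methanol.

To separate these, reinject the first digest at the end of a sequence, then again with fresh buffers at the same temperature. Recovery with fresh buffers implicates the solvent, whereas recovery as the room warms implicates temperature. If the injection front is also late, measure the flow and look for a small leak.

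For your existing data, choose four or five unmistakable peaks spanning the gradient, including the major monomer and dimer. Use these as anchors and interpolate between them to map each run onto one reference chromatogram. Subtracting a constant two minutes won't work, because the shift usually varies along the gradient. Check assignments against elution order and neighbouring peaks, and integrate the original traces. Relative areas should remain usable wherever resolution has held.

Confirm ambiguous peaks by coinjection with a reference digest, or collect and desalt them for mass spectrometry, particularly amidated variants that elute close together. Next time, randomise sample order and inject a pooled digest every five or six runs, so drift can't masquerade as a strain difference.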